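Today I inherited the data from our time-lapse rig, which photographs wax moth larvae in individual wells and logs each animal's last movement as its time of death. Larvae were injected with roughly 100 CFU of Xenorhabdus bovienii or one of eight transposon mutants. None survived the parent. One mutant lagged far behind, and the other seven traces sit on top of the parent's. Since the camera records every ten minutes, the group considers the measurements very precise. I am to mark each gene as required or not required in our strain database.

The camera measures death precisely, but it cannot recover a difference that the dose has erased. When every larva dies, a modestly impaired mutant may overwhelm its host as quickly as the parent does. The one laggard proves that we can see a gross defect, which leaves the other seven unresolved. Changing the inoculum matters more than refining the traces.

First I will load the rig with larvae given the parent at about 100, 30, 10 and 3 CFU, looking for 90–95% mortality. That target comes from limited work in flies, so I must find out how these larvae respond.

Next I will check the sampling arithmetic. With a mean of m cells, the dose has a coefficient of variation of 1/√m, and a fraction exp(−m) of larvae get none. Ten cells gives a tolerable 32% scatter and almost no misses. Three cells misses 5%, so survivors there might never have been infected.

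Then I will run every mutant at the chosen dose and at threefold more, with over 50 larvae per group and the parent in every run. Each suspension gets plated, because near the threshold a small dilution error could pass for a phenotype. I will leave the camera running for at least four days, and longer if larvae are still dying.

For each dose, I will compare mutant and parent by log-rank test, censoring larvae that are alive at the end, and tabulate both death times and final survival. I will repeat from independent cultures and seek complementation, especially as insertions can affect neighboring genes.

In the database, attenuation at both doses will indicate a probably larger role, and attenuation at just the lower one a probably smaller role. All entries will specify injection, since feeding is untested. Meanwhile, the seven get "no difference detected at 100 CFU."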